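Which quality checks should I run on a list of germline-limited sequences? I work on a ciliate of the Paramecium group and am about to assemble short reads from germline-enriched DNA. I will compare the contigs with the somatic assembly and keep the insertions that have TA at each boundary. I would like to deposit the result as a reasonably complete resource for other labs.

Compare your calls with sites found directly from the reads. Inspecting accepted insertions tells you nothing about those you lost, and you should expect to lose a few percent. In P. tetraurelia with BLAT, the casualties include pairs of elements with only one or a few retained nucleotides between them.

Map your reads to the somatic assembly and pick positions where alignment ends exceed about 10% of mean depth, avoiding scaffold tips and unusually deep regions. Nearly all should contain TA without your asking for it. Walk a few dozen uncalled sites through every stage, plus mock pairs and matched singles.

I would leave the caller alone for now. Seeing pairs aligned as one insertion and then discarded would change my mind. I would then try splitting those into two TA-bounded deletions that exactly regenerate the somatic sequence, checking against the controls and spanning reads. Finding that the sites never reached the contigs would send me to local reassembly instead.

Until then, deposit the assembly calls as your core set, with the read-only sites marked as candidates.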